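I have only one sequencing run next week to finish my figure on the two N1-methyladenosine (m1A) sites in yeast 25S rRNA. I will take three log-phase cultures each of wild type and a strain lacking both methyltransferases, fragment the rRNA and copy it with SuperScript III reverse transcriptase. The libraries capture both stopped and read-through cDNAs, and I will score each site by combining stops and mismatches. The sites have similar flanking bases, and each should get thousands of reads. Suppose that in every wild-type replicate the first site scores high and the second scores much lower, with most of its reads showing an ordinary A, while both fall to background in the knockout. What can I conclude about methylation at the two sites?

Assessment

A methyl group at N1 blocks normal base pairing, so reverse transcriptase tends to stall or misincorporate there. Could RNA structure or fragment ends mimic that signal? They should largely do the same in the knockout, where both sites fall to background. That supports real methylation at both positions, although a double knockout cannot assign an enzyme to each.

Could the gap be sampling noise? With two thousand independent reads, the standard error of a proportion is at most about one percentage point, and the pattern repeats in three cultures. The difference in score would be real.

Does it mean the second site is mostly unmethylated? That requires every ordinary A read to come from an unmodified molecule. But SuperScript III sometimes inserts the correct T opposite m1A and carries on, leaving no trace. The score is therefore roughly the methylated fraction multiplied by the chance of detection. A score of 0.25 could mean a quarter methylated and always detected, or fully methylated and detected a quarter of the time. Do similar flanks make detection equal? They help, but the enzyme grips a longer stretch of template and primer, and local folding and recovery of stopped cDNAs can also differ. The knockout defines zero, while nothing here defines what complete methylation looks like at either site. Replicates would simply repeat that bias.

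Might handling erase the mark? Heat and alkali rearrange m1A into m6A, which reads as A. Both sites share a tube, so I doubt this explains a large gap, although it could lower both scores.

I would go ahead with the run and conclude, with good confidence, that both sites carry methylation dependent on the deleted enzymes, with a weaker reverse transcription signature at the second. The risk is calling that site partly or less methylated when it could be fully modified. Label the axis as stop and mismatch signal, and state in the legend that the methylated fractions were not measured.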